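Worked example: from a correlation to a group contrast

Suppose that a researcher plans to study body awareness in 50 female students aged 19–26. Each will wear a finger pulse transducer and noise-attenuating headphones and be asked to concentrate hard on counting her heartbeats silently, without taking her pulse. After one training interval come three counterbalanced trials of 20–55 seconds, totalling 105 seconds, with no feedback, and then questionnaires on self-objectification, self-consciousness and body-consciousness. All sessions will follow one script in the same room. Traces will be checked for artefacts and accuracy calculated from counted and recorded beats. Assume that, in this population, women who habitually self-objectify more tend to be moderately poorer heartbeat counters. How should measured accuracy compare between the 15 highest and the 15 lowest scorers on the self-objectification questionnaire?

Heartbeat counting depends partly on arousal, because a harder-beating heart is easier to feel. To distort this comparison, however, arousal during testing would have to differ systematically between high and low self-objectifiers, and by enough to change their counting. Here everyone does the same quiet task in the same room, with one script, a practice interval and no feedback to unsettle her. The questionnaire also asks about a long-standing attitude, which passing nerves are unlikely to shift much. Remaining differences in arousal should mainly contribute ordinary scatter, so we can work directly from the assumed relationship.

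The two groups are the top and bottom 30% of the sample. For roughly normal scores, their means lie about 1.16 standard deviations either side of the average, or 2.3 apart. Taking "moderate" as a correlation of −0.3 to −0.4 and multiplying gives an expected accuracy gap of roughly 0.7 to 0.9 standard deviations. If accuracy on a 0–1 scale had a mean of 0.65 and a standard deviation of 0.20, for illustration, the high scorers would average about 0.57 and the low scorers about 0.73.

With 15 women per group, the gap has a standard error of roughly 0.35 standard deviations, so its direction is very likely to hold, although a single study could miss statistical significance. The 15 highest self-objectifiers should be less accurate on average than the 15 lowest, with considerable overlap between individuals.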